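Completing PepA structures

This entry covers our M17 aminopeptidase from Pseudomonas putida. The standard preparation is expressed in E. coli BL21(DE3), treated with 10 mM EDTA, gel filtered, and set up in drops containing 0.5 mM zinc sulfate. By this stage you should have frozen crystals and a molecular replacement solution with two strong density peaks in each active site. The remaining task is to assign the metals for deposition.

The protein met E. coli's metals before it met our zinc. Manganese can stay in both sites despite EDTA and still refine convincingly as zinc. The frequency is unknown, so check each preparation.

1. Back-soak to remove free zinc, then record fluorescence to see which elements remain (Mn 5.90 keV, Zn 8.64 keV).
2. Always measure one crystal at both 0.98 and 1.305 Å, leaving Friedel pairs unmerged. Both metals give peaks near 1 Å, but crossing the zinc edge separates them.
3. Make anomalous difference maps with refined phases and matching resolution so that they are comparable. Use visible sulfurs to allow for unequal noise.
4. Calculate each site's long-to-short wavelength peak ratio. Expect about 0.2 for zinc and 1.6 for manganese, with possible mixtures between.
5. Name any rising peak from the spectrum or further edges, because iron, cobalt, nickel and copper rise as well.
6. Only then finish refinement with that element's scattering factors and distances (Mn–O 2.15–2.2 Å, Zn–O 2.0–2.1 Å). Inspect B-factors, occupancies and residual density, since sites may be partly empty.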